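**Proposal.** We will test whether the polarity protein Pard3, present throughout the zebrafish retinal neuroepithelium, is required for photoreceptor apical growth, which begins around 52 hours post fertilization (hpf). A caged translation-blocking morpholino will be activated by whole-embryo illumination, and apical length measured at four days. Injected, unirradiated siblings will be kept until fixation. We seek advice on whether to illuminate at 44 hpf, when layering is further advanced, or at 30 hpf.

**Review.** Many readers will ask about the cage leaking over four days, but the unirradiated siblings will expose that if it occurs. The choice turns instead on the distance between the step being blocked and the function being tested. When an intervention acts on production, its consequences arrive only as the existing product is used up or degraded. The period of real deprivation is therefore later than the schedule suggests.

With illumination at 44 hpf, release, binding and loss of neuroepithelial Pard3 must all fit into eight hours. Enough protein will probably remain to launch apical growth. The authors would obtain well-layered retinas with near-normal photoreceptors, and might wrongly confine Pard3's role to early development. The same delay probably explains why earlier illumination is safer than it looks, since residual protein can support layering for a while.

I recommend 30 hpf. In photoreceptors, polarity knockdowns by this method need a lead approaching one day. Ten hours yields little or no phenotype, whereas about 22 hours can reduce the apical share of cell length by more than half while largely sparing the layers. Because these timings rest on a handful of genes, the proposal should include a pilot at 24, 30, 36 and 42 hpf, with Pard3 staining at 52 hpf and cell counts to confirm that photoreceptors still form. The authors should move later than 30 hpf only if that pilot shows a robust phenotype there.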